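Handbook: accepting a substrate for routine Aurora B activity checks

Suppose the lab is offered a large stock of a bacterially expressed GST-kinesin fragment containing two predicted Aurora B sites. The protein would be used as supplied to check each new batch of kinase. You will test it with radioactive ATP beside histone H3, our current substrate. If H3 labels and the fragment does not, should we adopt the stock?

No. A negative fragment needs follow-up when you are mapping sites, because a shorter piece can label where its parent does not, as with Aurora B and one kinesin. Here the stock will be used as supplied, so only the behavior of that exact protein matters.

1. Run Aurora B with INCENP under the routine assay conditions, since those are the conditions in which the stock would have to work.
2. Test the fragment and H3 together at matched loading. Labeled H3 shows that the kinase is active.
3. Include kinase-dead, GST-only and no-substrate reactions, and count only bands absent from all three. Aurora B labels itself, and that band could be mistaken for substrate.
4. Record the result as applying to this construct under these conditions. It doesn't settle whether the native kinesin is phosphorylated.
5. Skip making shorter pieces, because even an efficiently labeled one would not make this stock usable. If the fragment is blank and H3 labels, decline the stock and continue with H3.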